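Worms expressing miniSOG in touch neurons can crawl poorly even in the dark, although this rests on one strain and results differ between labs. In C. elegans ablation experiments, unilluminated miniSOG siblings usually serve as the healthy control, and a lack of difference after blue light is taken to mean that the neurons are dispensable. That inference is unsafe: illuminated and dark siblings could match because both are impaired.

Check your own strain's dark baseline before interpreting a null. Assay conditions matter: touch-insensitive mec mutant hermaphrodites move less than wild type on food, but the difference is much smaller off food, and mutant males stay active.

1. Raise hermaphrodites to young adulthood at 20 °C on OP50-seeded NGM. Include dark carriers, transgene-free siblings, wild type and, as a positive control, mec-4 mutants.
2. Settle the plates for 30 minutes in an isolated chamber, then record on food under red light for 15 minutes at 20 Hz.
3. Compare speeds, accounting for plate effects. The mutants should be slow; otherwise, fix the assay first.
4. If dark carriers match transgene-free siblings and wild type, illuminate carriers and noncarriers at 470 nm and 1.7 mW/mm² for 4 minutes. Keep them dark for about 18 hours, then track them alongside unilluminated siblings.
5. If dark carriers are slower than either, distrust a null and try another line or acute silencing.

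For acute silencing, a workable option is the light-gated anion channel ACR1. Expressed in touch neurons, it slows crawling under green light but not red. Keep L4 larvae on 0.1 mM all-trans retinal for 16 hours, then compare 519 nm (0.15 μW/mm²) with 629 nm (0.11 μW/mm²). Include controls without retinal and without the expression driver.

MiniSOG kills cells by producing reactive oxygen under blue light, but the cause of the dark defect is unknown. Possibilities include chronic neuron dysfunction, stray light, the array or its marker, and strain background. The baseline comparison detects an impaired control whichever is responsible, though a background effect shows up only against wild type.

The defect is known from CZ23281, which carries membrane-targeted miniSOG on an extrachromosomal array. Other lines, other neurons and mitochondrial miniSOG should be assumed neither safe nor impaired. The sibling comparison remains valid where dark carriers are normal and light alone has no effect.

By default, compare dark carriers with transgene-free siblings and wild type, using undisturbed hermaphrodites on food, before calling touch neurons dispensable for crawling.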